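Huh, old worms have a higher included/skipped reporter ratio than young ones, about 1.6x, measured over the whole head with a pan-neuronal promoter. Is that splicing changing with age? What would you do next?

It could be, since splicing does change with age in worms, but I wouldn't conclude that from this measurement yet. My first suspect is the reporter proteins. If one is more stable or aggregates more readily, their ratio drifts with age even when splicing is constant, and mCherry and its relatives often accumulate in lysosomes. Autofluorescence also rises with age, particularly in the anterior gut. Finally, a whole-head value is weighted toward the brightest neurons, so a shift in promoter activity among cells can move it without any cell changing its splicing.

I'd start with nonfluorescent worms of the same ages, imaged at identical settings, to see how much each channel gains from autofluorescence. In your existing images, check which channel actually changed, then remeasure cell bodies only, leaving out the gut and nerve ring and noting any bright puncta. Follow a few identifiable neurons if you can. A shift within the same cells argues against a change in which neurons dominate the signal.

The most informative experiment is RT-PCR across the alternative exon, with one primer pair specific to the reporter and another to the endogenous gene. Compare day 1 adults with your old time point, using three or more independent cohorts of roughly 50 to 100 worms, and keep cycle numbers below saturation. Separate adults from progeny by daily transfer, and remember that eggs and other tissues can mask a neuronal change in the endogenous transcript. The reporter RNA is already neuron-specific, which makes it the cleaner test.

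If both RNAs shift, you have good evidence for an age-related isoform change. If the reporter RNA is flat, blame the proteins or imaging, and check with a fluorophore swap. If only the reporter RNA shifts, test sorted neurons before dismissing it. Should either isoform carry a premature stop, also repeat in a smg-2 mutant, because nonsense-mediated decay weakens with age and can mimic a splicing change.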